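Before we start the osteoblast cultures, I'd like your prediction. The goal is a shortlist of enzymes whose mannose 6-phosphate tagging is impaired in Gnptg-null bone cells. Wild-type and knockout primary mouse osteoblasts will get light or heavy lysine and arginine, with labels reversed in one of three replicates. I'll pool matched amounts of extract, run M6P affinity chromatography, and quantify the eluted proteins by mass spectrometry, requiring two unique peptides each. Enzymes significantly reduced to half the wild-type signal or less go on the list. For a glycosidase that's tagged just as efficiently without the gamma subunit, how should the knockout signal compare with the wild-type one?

The eluted signal reflects the amount of enzyme, the fraction carrying M6P and its recovery. Lower expression could therefore mimic poor tagging, but it would take a drop of about 50% to put a normally tagged enzyme on the list. The gamma subunit has no direct role in transcription, and lysosomal stress tends to maintain or increase lysosomal gene expression. Altered osteoblast differentiation could affect individual enzymes, but a halving is not the default expectation.

Column capacity is another possible limit. As a rough estimate, M6P proteins make up well under 1% of an extract, giving micrograms of ligand per milligram loaded. Even if the column saturated, pooling means that equally tagged light and heavy forms face the same competitors and washes. Both would lose the same fraction, leaving their ratio intact.

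Label incorporation matters because primary osteoblasts divide only a limited number of times. Dilution alone gives roughly 88% heavy protein after three doublings and 97% after five, with turnover adding more. Residual light protein is counted with the other sample, so a heavy knockout would show apparent ratios of about 0.78 and 0.94, respectively. Reaching 0.5 would require incorporation as poor as about 67%. The reversed replicate would shift in the opposite direction and expose the bias, so a false hit is unlikely with ordinary labelling.

A glycosidase tagged equally well without gamma should give about the same signal in both genotypes, with a knockout to wild-type ratio near 1, and should stay off the list. A modest increase from lysosomal compensation would not change that. The design is suitable for a shortlist, with expression checks on the hits distinguishing any that are simply made in smaller amounts.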